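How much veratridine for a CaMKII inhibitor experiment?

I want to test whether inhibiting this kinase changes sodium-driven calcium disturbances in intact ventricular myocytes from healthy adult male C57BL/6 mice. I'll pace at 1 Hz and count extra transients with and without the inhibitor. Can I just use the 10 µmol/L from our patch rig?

Start at 20 nmol/L. That triggers transients between stimuli within minutes in paced mouse cells like yours. Going higher appears to bring irreversible calcium overload, so your patch dose could hide any benefit of the inhibitor.

Before using 10 µmol/L, test it against 20 nmol/L and vehicle, with a few cells each from the same isolations, over your entire protocol. Score unpaced events and hypercontracture. Then test your inhibitor at the dose where cells survive and keep firing more extra transients than vehicle controls.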